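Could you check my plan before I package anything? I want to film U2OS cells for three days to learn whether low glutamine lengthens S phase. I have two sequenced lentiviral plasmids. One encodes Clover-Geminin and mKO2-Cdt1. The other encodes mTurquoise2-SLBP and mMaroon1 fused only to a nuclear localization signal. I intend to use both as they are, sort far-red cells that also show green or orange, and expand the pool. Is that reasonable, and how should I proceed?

Yes, package both unchanged and sort as you propose. Similar plans need altering when the far-red marker is H1-Maroon1, the linker histone fusion in the original FUCCI-4 set. Its stable lentiviral expression can slow U2OS proliferation, although the evidence is limited. Your far-red protein carries only a localization signal, so there is no histone fusion to remove.

1. Package the vectors separately and transduce early-passage cells with both. Keep parental and single-vector cultures to help set the gates.
2. Once the cells have recovered, harvest an asynchronous, subconfluent culture at least 48 hours after splitting.
3. Collect live, single, far-red cells that also show Clover or mKO2. Far-red identifies the SLBP vector at any stage, and green or orange identifies its partner. As in any sort with these reporters, leave out Geminin-low cells with the very highest Cdt1 and SLBP, which have often stopped cycling.
4. Expand the pool and freeze stocks early. Return to freshly thawed, re-sorted cells within a month as a precaution against drift.
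5. Make the routine checks for a new line. Compare its growth with parental U2OS, and confirm the phase gates against DNA content.
6. Record a full three-day pilot in normal medium to confirm that the cells keep dividing under your illumination.
7. Film normal and low-glutamine wells together. Segment nuclei on the far-red signal, subtract background from a ring around each nucleus, and inspect tracks at division, when the marker disperses.
8. Time S phase from the rise in Geminin to the start of the fall in SLBP, using the same rules in both media. Record cells that never finish S, and compare the conditions across independent experiments.

Keep the far-red marker, since a steady nuclear signal will make both sorting and tracking easier.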